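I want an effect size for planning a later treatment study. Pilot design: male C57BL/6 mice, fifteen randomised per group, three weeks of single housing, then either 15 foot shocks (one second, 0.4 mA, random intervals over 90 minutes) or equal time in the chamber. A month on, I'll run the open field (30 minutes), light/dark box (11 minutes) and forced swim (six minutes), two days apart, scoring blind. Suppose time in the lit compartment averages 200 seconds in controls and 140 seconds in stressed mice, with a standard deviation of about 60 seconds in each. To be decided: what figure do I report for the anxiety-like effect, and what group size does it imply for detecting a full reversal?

The light/dark box sets exploration against aversion to light, so less time in the light indicates anxiety-like behaviour, with open-field distance serving as the locomotor check. Both groups share housing and test order, so the difference reflects the shocks.

Report a 60-second (30%) reduction, Cohen's d = 1.0, with a rough 95% confidence interval of 0.2 to 1.8.

Full reversal means a 60-second difference between treated and vehicle-treated stressed mice. At two-sided alpha 0.05, that requires 17 per group for 80% power, or 23 for 90%. Because the pilot estimate is imprecise, budget for 23, which retains roughly 80% power if the true difference is only 50 seconds.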